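## Silver stays on phosphorus with cold HCl but leaves with triflic acid

In at least one silver chloride complex of a bulky phosphine bearing an ortho-dimethylaminophenyl group, HCl in dichloromethane at −70 °C protonates the nitrogen and leaves the Ag–P bond intact. Triflic acid instead protonates phosphorus and displaces silver, even when added cold. Acetic acid reportedly does not protonate the complex in solution. The usual choice of triflic acid, which reportedly works for the gold analogue, can therefore cost you the silver complex.

## What chloride probably does

The likely explanation is that added chloride binds silver, giving a zwitterion with an ammonium group and a phosphorus-bound AgCl₂⁻ unit. The product's NMR shifts fit this structure better than the simple monochloride cation. However, chloride's protective role is unproven. HCl could succeed mainly because it is milder and arrives with water or dioxane, so do not treat this as a general rule about anions.

## Protonating in the cold

Cool 10 mg of complex in CD₂Cl₂ in a dry ice/ethanol bath and add 1 equiv of 4 M HCl in dioxane. A small amount of concentrated aqueous HCl gives the same species, reportedly a little cleaner and more stable. Allow for incomplete conversion.

If the new ³¹P signal is featureless at −70 °C, warm to −60 °C and then −50 °C to resolve a broad doublet. Go no higher, because the product reportedly decomposes slowly above −50 °C.

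Electrospray of the HCl mixture reportedly shows only protonated ligand, so rely on cold NMR. For gas-phase work, spraying the neutral complex from methanol with acetic acid in the ion source does give the protonated silver cation.

A workable way to confirm the solution product is ¹H–¹⁵N HSQC, together with ³¹P observation while stepping ¹⁰⁹Ag decoupling through 650, 800, 900 and 1000 ppm (relative to aqueous AgNO₃) on a triple-resonance probe. Decoupling affects only the ¹⁰⁹Ag half of the signal and is strongest near 900 ppm, against 650 ppm for the starting complex. Neither measurement counts the chlorides.

## Trying a related silver complex

Start with cold HCl by default. Its advantage is unproven with other ligands or solvents, and HBF₄ cannot be assumed safe.

First treat one sample as above and record ¹H and proton-decoupled ³¹P spectra from −70 to −50 °C. Without proton decoupling, P–H splitting mimics silver splitting. If an N–H signal appears alongside a new, silver-split ³¹P signal, proceed with HCl and stay at or below −50 °C. If you see a ³¹P singlet and a P–H proton doublet of roughly 500 Hz instead, silver has left, so drop this recipe for that ligand.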